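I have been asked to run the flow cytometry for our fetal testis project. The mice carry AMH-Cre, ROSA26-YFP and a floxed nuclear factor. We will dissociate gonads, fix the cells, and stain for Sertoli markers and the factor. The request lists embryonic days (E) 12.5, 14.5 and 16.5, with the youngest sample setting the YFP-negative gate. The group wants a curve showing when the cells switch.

That gate could hide the very cells I want. Despite its quoted E14–15 date, this driver can label essentially all Sertoli cells by E12.5, with protein disappearing roughly a day afterward. Published dates only mean "by then." I will gate on Cre-negative littermates, add PCR-sexed E11.5 embryos and E13.5, and score YFP and protein loss separately, reporting each as an interval. If E11.5 is already labeled, I must go earlier. Experience varies between labs, so I will check our colony with an E12.5 litter first.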